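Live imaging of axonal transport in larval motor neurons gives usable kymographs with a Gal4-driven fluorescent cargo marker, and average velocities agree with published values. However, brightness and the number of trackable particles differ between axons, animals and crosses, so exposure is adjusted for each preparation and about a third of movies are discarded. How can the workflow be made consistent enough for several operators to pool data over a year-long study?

I would standardize expression first, then lock the acquisition settings. Variable Gal4 output is the likeliest cause, and adjusting exposure changes which particles you detect, so flux can be biased even when velocities look right.

- Use one driver and one reporter insertion at fixed copy number, with the same cross direction, parent numbers and food, at 25°C. Collect eggs for 4 to 6 hours and image wandering larvae of one sex.
- Image the same identified axons at a fixed distance from the nerve cord. A sparse driver such as RRa-Gal4 reduces overlap. In third instars, one copy may label only aCC, while two add RP2. This varies between labs, so check which axons your cross labels.
- Fix the saline, room temperature and imaging window, for example within 20 minutes of dissection.
- Choose one unsaturated exposure in a pilot, starting near 100 to 200 ms at 2 to 5 frames per second for vesicles. Check illumination power and a fluorescent standard weekly.
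- Define rejection criteria beforehand, log every reason, and analyze blind with one pipeline, treating the animal as the replicate.

In the pilot, have each operator image siblings from several crosses. Differences between crosses point to rearing or genetics, while differences between operators point to dissection and mounting. If crowding limits tracking, bleach a stretch and follow particles entering it. If expression remains erratic, switch to an endogenously tagged cargo, accepting a dimmer signal.

Include controls in every session, and record operator and date for the statistical model.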